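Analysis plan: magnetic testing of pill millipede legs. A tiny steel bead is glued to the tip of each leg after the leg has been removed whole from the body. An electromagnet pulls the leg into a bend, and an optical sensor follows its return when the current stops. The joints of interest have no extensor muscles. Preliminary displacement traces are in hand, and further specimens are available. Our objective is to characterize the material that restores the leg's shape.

The natural first move is to fit a damped spring model to each trace and assign its stiffness to the cuticle. However, retained fluid can produce a similar trace. Where the basal segment, or coxa, is strongly narrowed, hemolymph may stay inside without any seal. The magnet then pressurizes it by bending the leg, and even an excellent fit could greatly exaggerate the joint's elasticity.

Material properties will therefore be fitted only to joints open at both ends. We will reach that preparation in stages, separately for each species.

1. Kill specimens with ethyl acetate vapor and use them promptly in buffered saline. Avoid ethanol fixation, which shortens muscles. Photograph the coxal aperture.
2. Record returns on the body, at baseline and at elevated trunk pressure. Throughout the series, adjust the current to give the same starting angle.
3. Record numbered pulses after detachment with the coxa present. Gradually lengthening returns may reflect leakage. Rapid returns establish only independence from the trunk.
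4. Cut away the coxa and repeat. This is the key contrast, because a leg driven by retained fluid may become ten or more times slower.
5. Transect the two segments around one joint at their midpoints. Reattach the bead to an outer wall so that neither opening is plugged. A rapid return now justifies an elastic model.
6. In joints that still return, sever the ventral membrane while protecting the dorsal hinge. Failure to reopen identifies the membrane as the likely spring.

If step 4 sharply slows the return and step 5 abolishes it, we will conclude that extension probably depends mainly on pressure generated within the leg during flexion.

Support for this interpretation is still preliminary, and surgical injury could also slow a joint. We will check it by measuring torque over a range of angles at imposed pressures. Ratios of return times will not be presented as force contributions, and living animals may also use trunk pressure or push against the ground.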